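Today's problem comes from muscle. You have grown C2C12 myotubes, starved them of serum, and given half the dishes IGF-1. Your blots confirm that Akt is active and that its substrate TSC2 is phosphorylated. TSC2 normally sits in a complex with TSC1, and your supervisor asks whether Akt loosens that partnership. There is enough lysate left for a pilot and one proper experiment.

Most of you would reach for a TSC2 antibody and blot the precipitate for TSC1. But think about what lands on those beads. Suppose one complex in a hundred is attached to Akt, and half of those lose TSC1. Your band dims by half a percent. No blot will show you that.

So put pan-Akt antibody on the beads. Now the complexes you collect are the ones Akt is holding, and the same event halves your band. Use the pilot to check that binding survives your detergent, budget milligrams of lysate, and run IgG and input lanes.

Probe for all three proteins and work out two ratios, TSC1/TSC2 and TSC2/Akt. If IGF-1 lowers the first while the second holds, the bound complexes have changed composition. If both subunits drop together, Akt is merely holding less complex.

Be careful with your conclusion, because Akt might prefer TSC2 that already lacks TSC1. The approach also rests mainly on one laboratory's semiquantitative blots, so replicate your result and ask whether an Akt inhibitor prevents it.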